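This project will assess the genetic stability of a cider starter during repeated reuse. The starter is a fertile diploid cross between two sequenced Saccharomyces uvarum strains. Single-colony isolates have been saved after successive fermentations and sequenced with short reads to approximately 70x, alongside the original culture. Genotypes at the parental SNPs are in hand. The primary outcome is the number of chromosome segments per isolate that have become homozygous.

Segment definition. We will use markers heterozygous in the original culture and callable throughout. A segment will provisionally require at least ten consecutive SNPs homozygous for one parent, assessed before merging, with depth reviewed for copy loss. Shorter runs will remain uncounted candidates without an assigned mechanism. Including them could make a stable starter appear unstable, because correlated diploid miscalls, particularly across two or three SNPs, can survive unique mapping and indel realignment.

Calibration. The value ten has not been established for this cross. We will therefore sequence all four haploid spores of one tetrad from each of several isolates. Segregation of 4:0 will confirm a candidate, while 2:2 or 3:1 will refute it. We will tabulate the refuted fraction by SNP count and select the lowest threshold leaving no refuted segments. For n independent tested segments meeting it, we will quote an approximate 95% upper error bound of 3/n.

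Reporting. The threshold will cover all similarly sequenced isolates, regardless of spore viability. Totals will be described as conservative and shown under alternative thresholds. Shorter segments verified through spores or Sanger sequencing will appear separately.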